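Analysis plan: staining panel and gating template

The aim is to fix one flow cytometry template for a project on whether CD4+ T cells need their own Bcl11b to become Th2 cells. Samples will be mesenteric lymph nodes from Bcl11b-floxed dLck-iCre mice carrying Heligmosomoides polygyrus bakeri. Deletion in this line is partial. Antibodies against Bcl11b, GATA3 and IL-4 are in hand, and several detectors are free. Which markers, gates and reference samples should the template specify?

The most important choice is the reference sample. Bcl11b-positive cells within a mutant look convenient, but in this model these escapers are impaired along with the deleted cells. Both move from high towards low GATA3, and a smaller fraction of their GATA3-high cells produce IL-4. A template that defines a normal response from escapers would conceal the defect, even though mutant cells are intrinsically impaired.

1. Every run will include separate control mice, infected and harvested alongside the mutants. Ideally they will carry dLck-iCre and no floxed allele.

2. The panel will contain a viability dye, CD3, CD4, Bcl11b, GATA3 and IL-4. Two detectors will be reserved for CD45.1 and CD45.2. All samples will receive identical restimulation and staining.

3. We will gate live, single CD4+ T cells and divide mutant samples by Bcl11b signal. The positive gate will be called "protein-positive", since staining does not prove that both alleles are intact.

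4. GATA3-high and GATA3-low boundaries will be drawn on the infected control mice and applied unchanged to both mutant populations. We will report the share in each gate and the IL-4+ share of GATA3-high cells.

5. Escapers will be compared with cells from control mice first. If they respond less well, their similarity to deleted cells will leave the intrinsic question open.

6. That question will be answered in mixed bone marrow chimeras. Lethally irradiated CD45.1 recipients will receive equal parts CD45.1/CD45.2 Cre-negative floxed marrow and CD45.2 mutant marrow, at least eight weeks before infection.

7. The chimera template will discard cells bearing only CD45.1, separate the two donors, and report GATA3+ IL-4+ cells as a percentage of each donor's CD4+ T cells. A mutant deficit beside responding control cells in the same recipient will be scored as intrinsic.

We will order both CD45 antibodies now and lock the gates only once infected control samples have been acquired.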